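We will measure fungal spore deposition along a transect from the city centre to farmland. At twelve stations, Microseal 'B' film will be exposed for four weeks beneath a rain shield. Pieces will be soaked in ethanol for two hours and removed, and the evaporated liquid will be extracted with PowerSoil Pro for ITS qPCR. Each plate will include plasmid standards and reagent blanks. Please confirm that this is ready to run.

Most readers will ask about rain washing the films, but the shields take care of that.

My concern is the point at which a rinse starts to stand in for the surface that did the collecting. From there on, you can measure only what the rinse delivers in usable form. Controls that enter later say nothing about that step, so a run can pass all its checks after the sample has been lost.

Your plasmid standards could amplify perfectly and your blanks stay clean while all twelve stations read too low. You might report that deposition is below detection everywhere, having used up the pieces that could show otherwise. On this kind of film, an ethanol or acetone soak followed by extraction of the residue can give no amplification whatever, even with two hours of soaking. The reason hasn't been established, so I wouldn't trust a small adjustment to cure it.

Please replace the soak with bead-beating of the film, which gives yields comparable to those from directly pipetted spores. Keep Microseal 'B', because the adhesive must survive beating, and some don't. Loosely fold each 3 × 1 cm piece, edges just touching, into a bead tube with 800 µL of lysis buffer. Specify two sets of three 45-second cycles at 4.5 m/s, with 15-second pauses and ice after each set. Add a control that starts where the samples start: a tenfold spore series dried onto film overnight, which should give about the same copy numbers as matching aliquots without film.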